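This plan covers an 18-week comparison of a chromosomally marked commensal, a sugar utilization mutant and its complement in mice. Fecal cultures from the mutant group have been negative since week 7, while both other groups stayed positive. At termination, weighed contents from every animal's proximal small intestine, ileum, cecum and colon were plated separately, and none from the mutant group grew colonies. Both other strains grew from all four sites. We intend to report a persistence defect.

Fecal negativity can overstate a defect when bacteria remain in gut regions that nobody sampled. Here all four regions were cultured in every mouse and agreed with the feces, so the analysis will proceed as intended. We will present shedding duration, positive fractions and segment loads, comparing strains within segments by Kruskal–Wallis and Dunn's tests. The mutant will be described as defective in persistence and undetected at the sampled sites, with each sample's one-colony detection limit stated. Rescue will be assessed from the complement's shedding, loads and distribution relative to the parent.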